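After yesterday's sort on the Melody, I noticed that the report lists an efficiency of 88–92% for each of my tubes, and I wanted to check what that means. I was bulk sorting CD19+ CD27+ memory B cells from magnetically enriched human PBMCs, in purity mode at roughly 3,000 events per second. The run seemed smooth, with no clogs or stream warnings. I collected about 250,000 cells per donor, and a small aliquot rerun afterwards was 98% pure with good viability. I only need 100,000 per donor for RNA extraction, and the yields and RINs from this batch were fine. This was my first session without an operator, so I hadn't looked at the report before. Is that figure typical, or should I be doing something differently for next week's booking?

Yes, 88–92% is typical for purity mode at that event rate, and you don't need to change anything for next week.

Efficiency is the percentage of target cells identified by your gates that the sorter actually attempted to collect. In purity mode, it rejects a target if an unwanted event is in the same drop or close enough to risk contaminating it. Cells arrive at random, so some of these conflicts are unavoidable, and in your run they cost about one target in ten. The figure is separate from purity, which your rerun showed to be 98%, and from recovery, which is how many cells you physically get back from the tube.

Slowing down would raise efficiency a little but lengthen the sort, while yield mode would rescue those cells at some cost to purity. Neither is worthwhile when you have two and a half times the cells you need and good RNA.

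For the next booking, I'd keep to this routine:

1. Use the same enrichment, cell concentration and purity mode at about 3,000 events per second, filtering each sample just before loading.
2. Keep collecting comfortably more than 100,000 cells, because the reported count is usually somewhat higher than the number left after spinning down.
3. Keep collection conditions and time to lysis consistent between donors, so that the RNA is comparable across batches.
4. Repeat the purity check on a small aliquot, and save the report as your baseline.

If efficiency ever falls below roughly 70–80% at the same settings, check for clumps, debris or a raised event rate, and refilter or dilute the sample. A donor with fewer memory cells may also read a little lower, simply because more of each target's neighbours are unwanted cells. Your first solo sort went well.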